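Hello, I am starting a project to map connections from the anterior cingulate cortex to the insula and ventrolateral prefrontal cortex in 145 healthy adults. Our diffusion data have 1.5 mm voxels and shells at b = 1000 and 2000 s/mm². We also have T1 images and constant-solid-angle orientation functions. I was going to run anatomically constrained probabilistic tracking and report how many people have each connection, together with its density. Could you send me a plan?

Plan for false negatives, because ordinary tracking can miss the insular route in most people. It crosses the cingulum, forceps minor and anterior thalamic radiation, whose anterior–posterior orientations overwhelm the smaller lateral component. Anatomical constraints do not remove this bias.

1. Run your intended analysis as a baseline. Look for streamlines crossing to ventrolateral cortex and bending backward through the extreme capsule. If they appear reliably, keep that result. If they are rare and the intervening orientations are largely anterior–posterior, continue.
2. Find the template's coronal slice through the front tip of the cingulate sulcus. Join the top of the orbitofrontal cortex to the cingulate surface with a horizontal line. Make this the base of a square, and expand the square equally forward and backward to form a cube. Keep only white matter, omitting the gray–white boundary where alignment is poor.
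3. Align participants, including their orientations, and read amplitudes along the same few hundred directions.
4. Calculate SD(v,d), the standard deviation over participants at voxel v and direction d.
5. Make the key correction inside each person's native-space region: F′(v,d) = F(v,d) / SD(v,d). It promotes orientations that are weak yet consistent between people. I would set a minimum SD and return each voxel to its original summed amplitude to keep cutoffs meaningful, although both safeguards are untested. For MRtrix, convert back to spherical harmonics.
6. Track again with the baseline settings. Measure densities probabilistically, but view routes deterministically, because probabilistic streamlines often end early in gray matter beside the narrow extreme capsule.
7. Verify a shift toward medial–lateral probability and agreement with macaque tracing. Your two targets should gain most, perhaps alongside dorsolateral cortex. Similar gains at all frontal targets point to simple flattening. Repeat with other SD minimums and with each half of the cohort.

Publish both analyses. Validation is limited, human ground truth is lacking, and the benefit may differ with multi-tissue deconvolution or higher b-values.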